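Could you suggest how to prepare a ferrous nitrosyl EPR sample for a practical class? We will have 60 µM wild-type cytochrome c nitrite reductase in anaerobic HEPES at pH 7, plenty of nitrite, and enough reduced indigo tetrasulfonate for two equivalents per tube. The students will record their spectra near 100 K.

With so little reductant, it is worth asking whether the product needs continual remaking. A complex that keeps dropping its ligand will exhaust a small supply of whatever restores it, and then fade. That is the trouble with active-site variants of this enzyme that leak NO: they reach only a third to a half of their possible signal unless an NO donor is added.

The drain requires a leaky nitrosyl, however, and you have the wild type, which forms a stable one within seconds. Have the students combine enzyme at 60 µM with 2 mM nitrite and 120 µM reduced dye, transfer the mixture to the tube, and freeze it anaerobically. They need neither a donor nor a long incubation.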